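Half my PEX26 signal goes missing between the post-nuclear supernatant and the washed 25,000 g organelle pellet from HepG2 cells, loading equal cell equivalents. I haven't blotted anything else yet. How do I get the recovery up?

My best bet is that you're losing peroxisomes during the wash, because the top of that pellet is loose and easily aspirated. Before changing the prep, blot equal cell equivalents of the post-nuclear supernatant, first supernatant, unwashed pellet, wash and final pellet. Probe for PEX26, a membrane marker such as PMP70 or PEX14, and catalase. The pattern will tell you which fix you need.

- If PEX26 and the membrane marker both drop at the wash, it's handling. Pipette off the supernatant, leave the fluffy layer, and wash once in the same tube, repeating the full spin. Skip the wash if purity isn't critical.

- If both remain in the first supernatant, pelleting is incomplete. Check that the setting is g rather than rpm, keep sucrose at 250 mM, and spin for 30 minutes. A lot of soluble catalase suggests breakage too, so use fewer strokes and fresh, unfrozen cells.

- If the marker pellets but PEX26 stays behind, you may have a separate pool, since PEX26 is tail-anchored and travels through the cytosol with PEX19. This is likelier with overexpression. Spin that supernatant at 100,000 g for an hour. Anything still soluble isn't a recovery problem, though I'd confirm the band by knockdown.

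- If the fractions don't add up to the input, suspect incomplete solubilization or proteolysis. Keep protease inhibitors in the wash, dissolve the pellet directly in SDS sample buffer, and heat all fractions at 70°C for 10 minutes.

For the next prep, I'd use ice-cold 250 mM sucrose, 10 mM HEPES pH 7.4 and 1 mM EDTA with inhibitors, the 30 minute spin and one gentle wash with a cut tip. Load 100%, 50% and 25% of the input alongside, because an apparent twofold loss is easy to misjudge by ECL.

If recovery stays poor and you only need membrane-bound PEX26, pellet the post-nuclear supernatant directly at 100,000 g and accept the extra microsomes.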